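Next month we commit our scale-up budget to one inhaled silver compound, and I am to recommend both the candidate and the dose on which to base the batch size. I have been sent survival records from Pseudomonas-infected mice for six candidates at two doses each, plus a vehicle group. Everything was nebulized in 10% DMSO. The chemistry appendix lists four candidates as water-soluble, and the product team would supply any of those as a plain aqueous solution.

Most people would subtract the vehicle group's survival, pick the largest benefit and size the batch from that dose. But four of these candidates were tested in a solvent their product would never contain. DMSO may strip soluble silver of most or all of its high-dose benefit, so I could fund the wrong compound or order for too low a dose.

These records cannot separate that interaction from the drug's own effect. Nor can I apply a correction factor, since the evidence is thin and low-dose effects may go either way.

Before we order, I will request a concurrent run with the four soluble candidates in sterile water and the other two in their lowest workable common DMSO percentage, all at both doses. It needs an infected sham per vehicle and bridging arms of the soluble four in the DMSO vehicle, with high doses taking priority.

I will score every arm against its own sham, then estimate DMSO benefit minus water benefit at each dose, with confidence intervals. If vehicle matters, my recommendation will name a complete formulation, and the batch size will follow from the dose that works in it.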